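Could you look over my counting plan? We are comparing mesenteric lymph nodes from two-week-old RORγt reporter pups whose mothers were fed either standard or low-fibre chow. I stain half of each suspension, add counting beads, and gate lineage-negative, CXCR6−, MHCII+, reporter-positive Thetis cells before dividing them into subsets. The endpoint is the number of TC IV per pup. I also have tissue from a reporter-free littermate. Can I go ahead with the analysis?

Yes, your gate suits this endpoint. Requiring RORγt signal causes an undercount when the target is total TC I, because that subset expresses so little that about half can fall below the reporter threshold in these nodes at this age. You are counting TC IV, which express more RORγt, so the conventional gate is appropriate.

1. Start with live, single CD45+ cells and apply your lineage exclusion.
2. Keep CXCR6− cells to remove lymphoid tissue inducer cells.
3. Select MHCII+ reporter-positive cells, using the reporter-free littermate to place the reporter threshold.
4. Identify TC IV with your established subset markers, holding the boundaries consistent between diets.
5. Calculate TC IV per pup as gated events × (beads added ÷ beads acquired) ÷ 0.5. The last term accounts for staining half of the suspension.

Plot each pup's count and record its litter. Since the diet was given to the mothers, your statistical comparison should account for pups sharing a dam. There is no need to change the panel or restain.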